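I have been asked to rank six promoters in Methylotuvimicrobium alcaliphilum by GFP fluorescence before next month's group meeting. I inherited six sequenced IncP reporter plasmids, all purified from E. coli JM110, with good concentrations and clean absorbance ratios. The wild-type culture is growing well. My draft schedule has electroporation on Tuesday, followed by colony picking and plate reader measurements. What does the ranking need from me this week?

It needs transformants, and these tubes may yield none. JM110 lacks Dam and Dcm methylation. That helps with many recipients, but here DNA lacking Dcm can fail completely, however pure it is. I will move all six plasmids into TOP10, which is Dam⁺ Dcm⁺, purify them again and electroporate those preparations. The evidence is narrow, so I will pulse one old preparation beside its replacement at equal mass. If the new DNA also establishes poorly, the native plasmid may be hindering my IncP backbone, and I will consider a cured recipient.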